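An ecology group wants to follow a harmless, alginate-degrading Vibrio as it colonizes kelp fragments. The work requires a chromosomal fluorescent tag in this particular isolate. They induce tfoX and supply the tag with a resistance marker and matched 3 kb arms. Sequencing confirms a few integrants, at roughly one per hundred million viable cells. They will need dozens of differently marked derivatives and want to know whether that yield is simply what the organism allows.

Each integrant requires uptake and integration machinery, whose expression needs both TfoX and QstR. Inducing tfoX replaces the chitin signal, but qstR often also depends on quorum sensing. The measured frequency thus reflects the cell's capacity scaled down by any shortage of QstR. Adding DNA or removing the Dns nuclease leaves that shortage in place.

It follows that supplying QstR, with everything else fixed, tests for hidden capacity. Build one inducible operon with tfoX followed by qstR. Run it beside tfoX alone and empty vector, with 300 ng of matched donor each and a strong transformer as a control. For each replicate, calculate f = resistant colonies/viable cells, reporting zeros as below 1/(viable cells screened). Then

log gain = mean log f(tfoX-qstR) − mean log f(tfoX).

A large gain implicates QstR. Rare true integrants make rescue plausible, and it can exceed a hundredfold, but support is too narrow to predict this isolate's response. If the gain is small, examine quorum sensing, then competence transcripts, then Dns.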